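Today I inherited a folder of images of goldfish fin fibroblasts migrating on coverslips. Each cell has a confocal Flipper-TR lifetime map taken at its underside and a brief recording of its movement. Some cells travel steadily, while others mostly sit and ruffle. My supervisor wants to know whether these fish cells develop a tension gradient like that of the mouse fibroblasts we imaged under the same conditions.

My first impulse is to subtract the middle from the margin, but what would that give for a motionless cell? It would still be positive. On glass, the outer 1–2 µm reads high regardless of protrusion, most likely because the focal slice there includes nonadhered membrane, which is about 0.25 ns longer in lifetime. I am looking for only about 0.2 ns overall. I could end up declaring the species alike merely because both have an outline.

The distinguishing feature is reach. An advancing edge should have a fairly straight decline behind it for at least 10 µm, whereas a retreating edge should settle within a few.

So I'll take front and rear sectors from the recordings, since an elongated cell need not travel lengthwise. I'll average lifetime in half-micrometer bins of distance d from the closest edge. The point where the pooled rears level out will tell me how much margin to throw away at both ends, and 2–3 µm is my opening guess. That decision deserves the most care.

Next I'll fit τ(d) = a − G·d to every front, from the cutoff to 10–12 µm, shortening the range if the pooled profiles flatten first. Both species get the same range. I'll compare G, because baseline lifetimes differ among cell types. Steady movers might give 0.01–0.02 ns/µm, though I can't assume that for fish. If my supervisor also wants front versus rear, I'll subtract matched regions 10 µm deep so that the margins roughly offset each other. The weakly polarized cells will probably show little difference.

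These distances aren't validated standards. I need to see nearly flat rears over my range, and much the same G when I start 1 µm farther in. I'll also request a dish treated with 20 µM Y-27632, 5 µM latrunculin B and 8 µM jasplakinolide, where only the high margin should survive. My write-up must say that thin lamellipodia may still mix the two membranes inside the fitted range.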